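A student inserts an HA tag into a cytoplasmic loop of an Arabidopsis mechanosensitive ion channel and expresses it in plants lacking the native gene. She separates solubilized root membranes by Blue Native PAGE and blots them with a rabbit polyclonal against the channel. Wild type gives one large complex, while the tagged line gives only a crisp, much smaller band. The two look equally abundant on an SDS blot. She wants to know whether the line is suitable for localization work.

**Does the blot show failed assembly?**

No. Even a polyclonal can recognize a small species yet miss the full complex, where epitopes may be disrupted or buried. Equal SDS signals cannot exclude this.

**Which blot should she run next?**

She should run duplicate native blots from one extract, probing one with the polyclonal and one with anti-HA. A specific full-size band on either shows that some complex forms.

**What if neither shows it?**

Anti-HA can also fail, so she should patch-clamp tagged, wild-type and knockout protoplasts. Claiming impaired assembly requires a matching change in function.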